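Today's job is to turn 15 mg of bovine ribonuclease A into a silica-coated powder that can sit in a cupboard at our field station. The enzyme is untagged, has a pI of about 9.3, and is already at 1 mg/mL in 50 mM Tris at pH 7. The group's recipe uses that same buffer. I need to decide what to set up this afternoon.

These powders form as negatively charged silica grows around a protein, probably helped by the protein's positive charge. Collection from Tris can fail when the whole molecule is acidic or near neutral, but mine is basic, so the usual buffer suits it. I will keep the Tris and add prehydrolysed tetraethyl orthosilicate at 1:50. Once the routine 1 mL trial confirms capture after an hour, I will run the rest, collect it on 0.7 μm glass fibre, assay the filtrate, wash the solid and dry it for 24–48 hours.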